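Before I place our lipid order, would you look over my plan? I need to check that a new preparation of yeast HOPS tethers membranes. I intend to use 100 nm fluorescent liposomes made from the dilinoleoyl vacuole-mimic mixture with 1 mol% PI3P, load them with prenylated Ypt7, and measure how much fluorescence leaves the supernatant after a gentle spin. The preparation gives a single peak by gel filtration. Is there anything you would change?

The customary vacuole mixture falls short when it is borrowed for yeast CORVET and Vps21. That complex needs about 10 mol% PI3P, replacing some PC in the full dilinoleoyl background, and can look inactive at 1–2 mol%. You are using HOPS with Ypt7, however, and HOPS tethers Rab-loaded liposomes across varied compositions. Your recipe is appropriate, so order it as written.

Load Ypt7 from its GDI complex by your normal exchange with GTP and EDTA, and finish with excess magnesium chloride. Incubate the liposomes with HOPS, alongside one control that receives only buffer and another that has HOPS but no Ypt7. If you still have an aliquot of a trusted preparation, include it at the same concentration.

Measure fluorescence, centrifuge for 5 minutes at 2,500 × g, and measure the supernatant. Divide the second value by the first and subtract the result from one to obtain the fraction tethered. A signal well above both controls shows that the new preparation tethers. There is no reason to buy extra PI3P.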